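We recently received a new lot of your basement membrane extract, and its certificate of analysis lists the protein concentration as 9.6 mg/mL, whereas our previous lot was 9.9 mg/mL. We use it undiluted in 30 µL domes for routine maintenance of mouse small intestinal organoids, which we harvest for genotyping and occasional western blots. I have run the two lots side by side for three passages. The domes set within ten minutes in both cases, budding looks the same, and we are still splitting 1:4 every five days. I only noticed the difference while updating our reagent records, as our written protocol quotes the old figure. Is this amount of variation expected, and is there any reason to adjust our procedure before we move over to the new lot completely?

Yes, that variation is expected, and there is no reason to adjust your procedure. Basement membrane extract is a biological preparation, and a difference of about 3% is well within normal variation between lots. Both concentrations are comfortably above the roughly 8 mg/mL commonly recommended for stable organoid domes.

Your three passages with matching setting time, budding and split ratio are the best evidence that the lots are equivalent for your purposes, so you can switch over and continue using undiluted 30 µL domes.

While updating your records, it would be useful to:

- Replace the old figure in the protocol with wording such as "undiluted, at least 8 mg/mL", so it covers future lots.
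- Record the lot number, concentration, changeover date and comparison result.
- Keep a few aliquots of this lot at −80 °C to compare with the next one.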